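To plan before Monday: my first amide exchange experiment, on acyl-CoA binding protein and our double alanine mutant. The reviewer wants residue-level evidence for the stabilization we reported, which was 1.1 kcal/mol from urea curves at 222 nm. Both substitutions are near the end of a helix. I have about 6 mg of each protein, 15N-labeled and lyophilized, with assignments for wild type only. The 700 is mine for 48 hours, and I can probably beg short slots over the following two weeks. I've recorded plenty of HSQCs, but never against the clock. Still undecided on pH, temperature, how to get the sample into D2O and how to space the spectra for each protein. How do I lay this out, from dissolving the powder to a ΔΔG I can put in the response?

I'd run both at 25 °C in 50 mM phosphate in D2O, at a meter reading of 6.5, matching your urea conditions instead if they're close. Your 1.1 kcal/mol predicts roughly sixfold slower exchange at amides that need global unfolding. If that helix end frays in wild type, treat this as a likely ceiling, since steadying it can shift a 222 nm curve while barely slowing the core. Aim for rates good to about 5% so you can resolve a small difference.

Before Monday, split each protein into three 2 mg portions for setup, exchange and a repeat. Each gives about 0.4 mM in 500 µL. Lyophilize the exchange portions from pH-adjusted buffer, so you need only add D2O. Spend the first 14 hours on reference HSQCs in water and a 15N NOESY-HSQC to transfer assignments to the mutant, adding a TOCSY-HSQC if it fits.

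Tune, shim and rehearse on the setup sample. Then dissolve the exchange portion, start the clock, spin briefly and load, aiming to acquire within five minutes. Record five-minute HSQCs continuously for two hours, then half-hourly, giving each protein about 14 hours on the same schedule, wild type first. Revisit both before handing over, then around days 4, 7 and 14. Keep the tubes at 25 °C, use identical settings, and take a 1D each visit to normalize against methyl signals. Measure both pH values afterwards, since 0.1 units costs 0.14 kcal/mol.

Fit peak heights to exponentials with a baseline, get intrinsic rates for each sequence from SPHERE, and calculate ΔG = RT ln(kint/kobs). Plot mutant minus wild type by residue, and report the mean and standard deviation across the most protected shared amides. Use the spare portions half a pH unit higher to check the EX2 assumption, which predicts threefold faster rates. If too many peaks vanished early, go a unit lower instead, expecting tenfold slower rates.

Amides near the helix end may exchange within the dead time, so record CLEANEX-PM on the water samples if you can. Protection might also rise only around the substitutions, which would support local helix stabilization without confirming the global 1.1 kcal/mol. In that case, report those sites separately and describe the urea value as an apparent gain.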